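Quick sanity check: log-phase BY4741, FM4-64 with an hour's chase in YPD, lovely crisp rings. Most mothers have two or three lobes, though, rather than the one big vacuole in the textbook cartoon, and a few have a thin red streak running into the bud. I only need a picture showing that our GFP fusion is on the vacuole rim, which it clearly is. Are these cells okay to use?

Yes, those cells are fine to use. Two or three lobes is normal for BY4741 growing in YPD. The single big vacuole is more typical of stationary phase, starvation or cells that have been sitting in water. The thin red streak is the segregation structure, which carries vacuole membrane from mother to bud, so you've caught normal inheritance in progress. Crisp rings also tell you that the chase was long enough.

For the figure:

- Choose a representative group of cells and use a single plane through the middle of the vacuoles, since a projection fills in the rings and can make rim signal look luminal.
- Show GFP and FM4-64 separately in greyscale, alongside a green and magenta merge with a scale bar.
- If you haven't already, image the unstained GFP strain and a stained untagged strain at the same settings, which settles any question about bleed-through.

Where two lobes touch, the membrane often looks brighter because there are two layers. If you add a line profile to show the green and red peaks coinciding, draw it across a free outer edge.

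Should you want larger, simpler rings, five to ten minutes in water will encourage the lobes to fuse, though you'd need to mention that in the legend. The pictures you already have should do the job.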